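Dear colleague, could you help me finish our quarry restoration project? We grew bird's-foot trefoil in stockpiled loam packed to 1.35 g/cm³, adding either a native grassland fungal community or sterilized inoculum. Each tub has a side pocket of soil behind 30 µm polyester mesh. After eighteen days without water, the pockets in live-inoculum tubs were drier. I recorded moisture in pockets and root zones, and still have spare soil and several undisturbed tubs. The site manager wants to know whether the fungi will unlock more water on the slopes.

Your priority is to find out how dry those pockets would have become with neither fungus nor polyester. In drying loam, mesh can act as a partial air gap and hold water back. Your fungi may have reopened a route that is always open on the slopes, in which case the treatment difference oversells them.

First, pack replicate fungus-free cores to 1.35 g/cm³ and a height of 5 cm, with your polyester across the middle of half. Saturate them and install tensiometers 1.25 and 3.75 cm above the base. Leave the tops to evaporate, recording potentials and taking morning and evening weights. Obtain a retention curve too, although it cannot rule out a barrier.

Second, compare the two sets over the moisture range of your tubs, noting wherever you must extrapolate beyond the sensors. A wider potential gap across polyester at similar flux reveals a barrier. Quantify it with K = q/(Δh/Δz − 1). Here K is conductivity, q is half the evaporation volume per unit area and time, Δh is bottom minus top matric head in centimetres, and Δz is 2.5 cm. If the sets agree throughout, no correction is required.

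Third, translate each tub's own root-zone moisture into potential, because live tubs may be drier overall. Find that value on the top sensors and translate the simultaneous bottom readings into pocket moistures, one with polyester and one without.

Fourth, set both treatments against these baselines, making allowance for replication, travel distance and drying speed. Sterilized-inoculum pockets should sit on the polyester baseline. If live pockets sit on the plain baseline, bridging accounts for your result. Only drier pockets point to extra water.

Finally, take intact, mesh-free cores from spare tubs of both treatments. Measure retention and compare conductivity at matched moisture and matched potential, since pockets can mask structural benefits.

The mechanism is inferred, and the evidence covers few soils. Until you have checked yours, tell the manager that the difference applies only to these tubs.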